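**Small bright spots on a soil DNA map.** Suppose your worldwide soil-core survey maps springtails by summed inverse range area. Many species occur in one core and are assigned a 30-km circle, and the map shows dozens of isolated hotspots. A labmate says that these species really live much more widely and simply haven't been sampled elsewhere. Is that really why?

That explanation is possible but unproven, and some spots could hold true narrow endemics. What is certain is that 1/A packs heavy weights into those little circles.

Remap using 1/(A + c), with A as range area and c at 0, 15,000, 60,000 and 120,000 km². Overlay core density and known endemic areas. If plentiful neighboring cores lack the species, keep c at or near zero. If the spots stand in unsampled terrain, start from 60,000 km² and adjust until they dim while known small centers stay visible.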